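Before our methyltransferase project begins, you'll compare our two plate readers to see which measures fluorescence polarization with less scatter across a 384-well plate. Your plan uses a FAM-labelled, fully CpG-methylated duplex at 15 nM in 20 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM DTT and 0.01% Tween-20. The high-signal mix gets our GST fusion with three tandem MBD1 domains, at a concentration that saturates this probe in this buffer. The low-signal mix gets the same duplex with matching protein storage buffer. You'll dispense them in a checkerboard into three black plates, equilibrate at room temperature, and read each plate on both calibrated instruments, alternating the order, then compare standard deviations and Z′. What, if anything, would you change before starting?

You want the difference between the readers to show through, so the samples need to be stable and alike from well to well. At 15 nM, FAM should be comfortably above background on a typical polarization reader, and HEPES at pH 7.4 keeps it bright. Polarization is also a ratio, so small dispensing errors should contribute little scatter.

The protein is the next thing to consider. Three tandem MBD1 domains on a dimerizing GST tag could bind a methylated duplex in several arrangements, which would complicate an affinity measurement. Here you only need a reproducible high signal, and saturation makes that signal insensitive to small concentration errors. Large aggregates could produce noisy wells, but with dilute DNA, physiological salt and Tween, I have no particular reason to expect them. Binding might change FAM's brightness, but both instruments will see the same change.

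Glycerol from the protein stock could raise polarization through viscosity, and your matched storage buffer takes care of that. The fully methylated probe is also appropriate for the low wells, since free DNA gives you the baseline you need. The resulting Z′ will describe these controls, so the eventual enzyme assay may score differently without invalidating the instrument comparison.

Evaporation, bleaching or continued equilibration could affect the second read. These effects should be small over two reads, and alternating the order spreads them between instruments. Three plates leave the order slightly unbalanced, but a reader that wins whether it goes first or second is still convincing. The checkerboard exposes both mixes to the same edge effects, while black walls limit crosstalk.

I would run the plan as written. During setup, give the readers comparable measurement time per well, and set each gain so that the brighter mix stays within the linear range in both channels. I am confident this will reveal any difference large enough to matter for your project, and I would treat a difference smaller than the variation between plates as a tie.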